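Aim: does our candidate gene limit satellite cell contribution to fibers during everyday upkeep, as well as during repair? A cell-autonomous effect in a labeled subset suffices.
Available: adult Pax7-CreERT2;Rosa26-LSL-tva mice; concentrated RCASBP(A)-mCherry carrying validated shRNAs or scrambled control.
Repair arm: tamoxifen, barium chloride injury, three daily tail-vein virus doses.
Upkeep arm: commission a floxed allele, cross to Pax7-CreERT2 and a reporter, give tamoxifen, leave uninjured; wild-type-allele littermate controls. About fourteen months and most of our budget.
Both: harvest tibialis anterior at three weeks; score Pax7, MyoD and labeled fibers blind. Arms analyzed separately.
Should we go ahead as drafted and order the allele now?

Fourteen months and most of the budget rest on an unstated premise, that RCAS cannot reach satellite cells in uninjured muscle. The repair arm raises no such doubt, because injury drives the cells into division. Resting satellite cells rarely divide, and retroviruses are commonly said to need mitosis.

Where does that requirement come from? It best describes murine leukemia virus, which depends on nuclear envelope breakdown to reach chromatin. RCAS derives from avian sarcoma and leukosis viruses, a different genus whose dependence on mitosis is less strict. They can integrate in some nondividing cells, although less efficiently. Quiescence therefore makes the yield uncertain without establishing that it is zero.

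Would a modest yield do? A cell-autonomous effect in a labeled subset suffices, so it might. TVA confines entry to the Pax7 lineage, and the mice, concentrated virus and validated hairpins are already available. There are real reasons it could fail: resting cells have small nucleotide pools for reverse transcription, and intact vessels and basal lamina may block delivery from the tail vein. Reasoning cannot settle the size of those barriers, but about a month of work can.

What could make a trial misleading? Fibers that acquire recombined nuclei may express TVA and become infected directly, so red fibers alone would not prove satellite cell transduction. Dosing soon after tamoxifen limits that risk, and mCherry in sublaminar Pax7-positive, MyoD-negative cells would show that the resting pool carries the vector. Widespread MyoD would instead suggest that dosing had disturbed upkeep. Sparse fusion over three weeks is another risk, though it would trouble the floxed design too.

Hold the order and let the repair arm proceed. Give a few tamoxifen-treated, uninjured mice the three doses of scrambled virus, and score them at three weeks as planned. If enough resting satellite cells and fibers are labeled for a comparison at affordable group sizes, run the upkeep arm with the shRNAs. If satellite cell labeling is too scarce, or dosing activates the cells, commission the allele then.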